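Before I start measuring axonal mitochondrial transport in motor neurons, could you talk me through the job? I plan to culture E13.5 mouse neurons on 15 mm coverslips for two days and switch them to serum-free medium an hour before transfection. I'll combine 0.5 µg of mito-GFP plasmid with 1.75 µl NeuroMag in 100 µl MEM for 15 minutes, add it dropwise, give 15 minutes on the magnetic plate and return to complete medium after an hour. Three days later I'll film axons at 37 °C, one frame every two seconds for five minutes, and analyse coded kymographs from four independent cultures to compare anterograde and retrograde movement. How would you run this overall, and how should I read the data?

Motor neurons are sensitive, so it is fair to ask whether the beads could injure them and depress transport. Your dose is modest, the exposure is brief, and three days of recovery follow. Damage would have to persist in normal-looking cells to distort your comparison, which is unlikely. In the first culture, compare survival and axon shape with an untreated coverslip, and exclude beaded axons throughout.

Direction is the other thing to get right, since a misassigned axon swaps your two categories. This is easily handled by tracing each axon back to its soma and avoiding crossings and bundles.

I would run the protocol as planned, restoring complete medium with its trophic factors and imaging at a stable temperature and pH under low illumination. Choose moderately expressing cells and film roughly 100 µm of axon at a consistent distance from the soma. At speeds of roughly 0.2 to 1 µm per second, mitochondria move 0.4 to 2 µm per frame, which you can readily follow.

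Orient every kymograph with the soma on the left and time running downwards. Vertical tracks are then stationary, rightward tracks anterograde and leftward tracks retrograde. Set a movement threshold beforehand, such as 5 µm, and report the motile fraction, plus flux, moving speed, run length and pausing in each direction, compared within each culture. Expect a stationary majority and a minority moving intermittently both ways, perhaps with an anterograde bias in growing axons. You can read that as baseline transport in these neurons.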